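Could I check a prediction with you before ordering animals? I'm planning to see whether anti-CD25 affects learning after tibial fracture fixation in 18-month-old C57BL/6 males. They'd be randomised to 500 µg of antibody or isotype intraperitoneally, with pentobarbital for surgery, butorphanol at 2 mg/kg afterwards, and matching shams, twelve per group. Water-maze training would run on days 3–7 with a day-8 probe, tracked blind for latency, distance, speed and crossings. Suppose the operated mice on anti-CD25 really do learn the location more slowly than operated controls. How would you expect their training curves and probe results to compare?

My first thought is that a mouse swimming three days after a tibial fracture may reach the platform late simply because its leg hurts. That complicates comparisons with shams, but both groups in your question share the fracture, pentobarbital and butorphanol, and the acute sedation should have passed by day 3. The isotype also matches the injection and protein load.

Would the leg handicap really cancel, though? Anti-CD25 depletes regulatory T cells, so it could alter inflammation or healing and slow those mice further. To explain a latency increase of, say, 25%, it would have to cut swimming speed by about 20%. I wouldn't expect that much additional impairment with a stabilised fracture, and your tracking would reveal it. Slower swimming alone lengthens the time taken without much lengthening the route, whereas poorer learning lengthens both.

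I also wonder whether aged, operated controls might learn so little that there is no room to see a further deficit. They would have to stay near the trial time limit throughout training. Eighteen-month-old C57BL/6 mice generally still learn this task, so I think surgery is more likely to blunt their improvement than abolish it.

I'd therefore expect the two operated groups to start at similar levels, with latency and distance falling more slowly under anti-CD25 and the gap clearest around days 5–7. On day 8, the anti-CD25 mice should cross the former platform location fewer times, with broadly similar swimming speed. Crossings are a coarse count, and that difference could narrow if they catch up by the end of training, so I'd also extract target-quadrant time, which should lie closer to the 25% chance level. Longer paths and poorer probe searching at comparable speed would support the learning deficit you predict.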